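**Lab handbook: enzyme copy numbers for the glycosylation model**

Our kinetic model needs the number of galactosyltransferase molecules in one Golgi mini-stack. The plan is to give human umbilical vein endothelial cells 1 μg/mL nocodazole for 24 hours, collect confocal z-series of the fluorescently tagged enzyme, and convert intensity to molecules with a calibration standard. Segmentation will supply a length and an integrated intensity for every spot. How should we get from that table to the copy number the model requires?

The model needs molecules per stack, but the table lists objects, and in these cells nocodazole can leave mini-stacks paired as well as single. If a fraction f of objects are pairs, the object mean is 1 + f times the stack mean, and the model inherits that excess.

1. Record molecules per object first, with no fixed correction. The true paired fraction isn't established and results differ between labs, so it has to be checked in our cultures.
2. Image beads with the same settings, because blur can make a single stack look long.
3. Plot unbinned length against integrated intensity. A second population with about double the length and signal suggests pairs. One narrow population needs no correction once confirmed as single stacks. A broad continuum means staying with object values or counting resolved stacks.
4. Examine a subset by super-resolution or electron microscopy. This step matters most, since a long, bright object may simply be one large stack.
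5. If pairs are confirmed, try counting by length first. Give each object of length L a count n = max(1, round(L/l)), where l is the single-stack length. Start near 0.6 μm and calibrate on our microscope. Use the nearest integer, because rounding up with l near the median would turn about half the singles into pairs.
6. Divide each cell's total molecules in objects by its summed n, so that the denominator estimates stacks.
7. Compare this with the value from single-sized objects alone, then vary l and the segmentation threshold. The accuracy of length-based counts isn't established, and large singles mistaken for pairs push the copy number too low.

Give the modelers a per-stack value only after these checks, together with its range and our measured pair fraction. Until then, supply a number clearly marked "per object."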